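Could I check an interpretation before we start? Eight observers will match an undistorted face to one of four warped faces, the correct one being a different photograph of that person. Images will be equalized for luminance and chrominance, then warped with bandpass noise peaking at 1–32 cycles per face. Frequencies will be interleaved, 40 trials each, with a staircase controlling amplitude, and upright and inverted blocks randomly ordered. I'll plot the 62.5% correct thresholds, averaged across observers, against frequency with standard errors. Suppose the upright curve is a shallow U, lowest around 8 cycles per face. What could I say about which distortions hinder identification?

Let's put the numbers up first. With four choices, chance is 25%, so 62.5% sits halfway to perfect, on the steep part of the psychometric function. Could we run out of headroom because matching different photographs is already hard? Unwarped accuracy would have to approach 62.5% for the staircase to fail. Roughly 80–95% is more plausible for upright faces, although inverted faces will have less margin.

Next we ask whether 40 trials can resolve a shallow U. If roughly ten go on approaching threshold, the rest might give us 20–30% uncertainty per estimate, or about 7–11% across eight observers. A 1.5-fold difference between the trough and the ends would stand well clear of that, whereas a 10% difference between neighbouring frequencies would not. Interleaving spreads learning and fatigue across frequencies.

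Could averaging manufacture the shape? Differences in overall sensitivity mostly slide curves up or down on a log axis. For two observers to produce a 1.5-fold dip in the geometric mean while six were flat, each would need about a fivefold dip, which is unlikely and would be obvious in their individual curves. More plausibly, people's minima differ by an octave or so, making our average somewhat broader than their own tuning.

So we can say that, per unit of warp amplitude, distortions around 8 cycles per face hinder upright identification most, because the lowest threshold marks where the least displacement brings performance down to criterion. On a face roughly 14 cm wide, that is a period of about 2 cm, around the scale of individual features or their parts. The shallow curve indicates broad tuning, with the minimum located to perhaps an octave, and both coarser and finer warps also hinder identification at somewhat larger amplitudes.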